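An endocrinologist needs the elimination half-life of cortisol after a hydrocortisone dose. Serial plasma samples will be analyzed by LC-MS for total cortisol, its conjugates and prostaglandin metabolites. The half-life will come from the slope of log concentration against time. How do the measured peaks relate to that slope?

Signal is proportional to C(1 − bp), where C is total concentration, b the bound fraction, and p the share of bound analyte precipitated with protein. Because b varies with cortisol concentration, direct precipitation can distort the slope.

We therefore shrink b beforehand. Phosphoric acid can impair recovery, so digest the carriers with proteinase K (0.4 mg/mL, 5 mM CaCl2, 37 °C, 15 minutes). Then precipitate with ZnSO4/methanol and load the supernatant onto HLB at 25% methanol.

This mechanism remains unproven, so compare digested and undigested yields at early and late times.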